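When does a negative control stop being negative? In brain organoids, making the messenger cAMP inside cilia changes cell fate, and making it in the cytosol supposedly should not. Keep production going for weeks, however, and both work, possibly because the compartments are overwhelmed. Drive a system hard enough and it may stop discriminating.

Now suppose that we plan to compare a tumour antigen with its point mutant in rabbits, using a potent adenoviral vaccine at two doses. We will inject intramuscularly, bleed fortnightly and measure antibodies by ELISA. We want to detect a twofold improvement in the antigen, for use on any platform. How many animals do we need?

Notice that we are again asking a heavily driven system to tell two inputs apart. The vector replaces sustained cAMP production, and the antigens replace the two locations. If their difference is compressed, more rabbits will only measure a misleading tie more precisely.

In mice, adenovirus can conceal a variant's superiority despite titration, possibly because dose governs how many cells make antigen more than how much each makes. In rabbits, that is a suspicion to test.

So build your numbers around an additional, weaker comparison. Pilot wild-type protein in squalene emulsion, adjusting from the mouse starting dose of 5 µg until titres are clear but below adenoviral levels. Then use n ≈ 16(s/log10 F)², where s is the standard deviation of log10 titres and F is two. If s is 0.3, allow sixteen rabbits per group, and finish that comparison before dropping the mutant.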